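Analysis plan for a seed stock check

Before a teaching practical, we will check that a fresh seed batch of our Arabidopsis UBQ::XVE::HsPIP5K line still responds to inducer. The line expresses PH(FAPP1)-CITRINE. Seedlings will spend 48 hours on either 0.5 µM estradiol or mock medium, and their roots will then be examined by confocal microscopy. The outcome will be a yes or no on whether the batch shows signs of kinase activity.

Imaging will serve as the readout. It would be misleading if we were waiting for the product sensor PH(PLC) to reach the plasma membrane, because that sensor stays cytosolic in induced roots of this system despite a very large gain in seedling PtdInsP2. Our plants express PH(FAPP1), which binds the substrate, PtdIns4P. It resides mainly at the plasma membrane in mock-treated roots and leaves it under precisely the induction we will use. A qualitative answer is all that is required, so radiolabeling is unnecessary here.

We will image the same root zone in both groups with fixed acquisition settings. File names will be coded, and a scorer unaware of treatment will classify each root as retaining or lacking a distinct plasma membrane signal. We will report the counts for each group alongside representative images, without converting fluorescence into an amount of lipid or a measure of line strength.

If controls retain the membrane signal and induced roots consistently lose it, we will release the batch for the practical.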